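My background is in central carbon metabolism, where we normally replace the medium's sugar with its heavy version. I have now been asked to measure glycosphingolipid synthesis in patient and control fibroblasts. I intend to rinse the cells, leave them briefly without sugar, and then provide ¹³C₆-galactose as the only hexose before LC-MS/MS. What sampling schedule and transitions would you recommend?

Heavy glycolipids appear only as fast as cells assemble them, however enriched the sugar pool becomes. Galactose is a poor fuel for fibroblasts, which may explain why glucose-free DMEM reportedly labels them much less effectively than regular DMEM. Low-glucose medium appears to share the problem.

Drop both the starvation and the sugar replacement. One day after plating about 100,000 cells per well in 12-well plates, feed 2.5 mM tracer alongside the full 25 mM glucose. Take matched patient and control samples at 8, 18 and 30 hours, using several healthy lines. Extract 30–50 µg protein equivalents with internal standards.

Shift singly charged precursors by 6.02 per heavy hexose, covering one for hexosylceramide, up to two for lactosylceramide and GM3, and up to three for Gb3. Because label crosses into UDP-glucose, M+12 should exceed twice M+6 in lactosylceramide and GM3.

The medium recommendation rests on limited evidence. Before departing from it, measure labeled fraction and amount per milligram of protein after a day at 0, 5 and 25 mM glucose, keeping tracer fixed.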